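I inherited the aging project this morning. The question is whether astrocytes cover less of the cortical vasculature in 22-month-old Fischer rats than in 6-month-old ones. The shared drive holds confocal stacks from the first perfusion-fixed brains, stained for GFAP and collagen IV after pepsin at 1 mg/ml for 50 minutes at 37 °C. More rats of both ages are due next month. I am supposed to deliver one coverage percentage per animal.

These images record where antibodies bound, so a vessel enters a collagen mask only if its wall stained. In perfused rat brain, the most thickly GFAP-wrapped stretches often barely stain for collagen IV, even with this digestion. Poor antibody access is an untested explanation, and I cannot call the basement membrane absent. I would be throwing away my highest values, perhaps more at one age than the other.

My first job, then, is to get a separate vessel label into next month's animals. Tomato lectin is convenient, but in mice it can miss a substantial share of the network. Fluorescent gelatin can make mouse GFAP patchy and reduce its area, which would spoil my numerator. I will try a cold-perfused fluorescent dextran–acrylamide cast. Its backing is slight and from mice, so I need to see it survive processing, run through the thickest wrapping, and preserve GFAP relative to normally perfused controls.

That channel alone will define the surface. Bridging breaks with GFAP is tempting, but I would be adding vessels precisely because they are covered.

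The collagen problem has only been described qualitatively, so I will check it in pilots at both ages, scoring collagen-negative fractions in GFAP-rich and GFAP-poor segments matched for depth and caliber.

Next I will measure how far clearly apposed processes sit from the cast and fix one contact distance for everyone. Each animal's result is 100 times the surface within that distance of GFAP, divided by its total vessel surface. Rerunning on collagen-positive stretches will estimate the bias.

The old stacks can only describe collagen-positive segments, and my legends will say so and point out the gaps. Even if the ages look alike, endfeet could differ. I will request electron microscopy and isolated-vessel GFAP blots, bearing in mind that expression and attachment strength can also move the blot signal.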